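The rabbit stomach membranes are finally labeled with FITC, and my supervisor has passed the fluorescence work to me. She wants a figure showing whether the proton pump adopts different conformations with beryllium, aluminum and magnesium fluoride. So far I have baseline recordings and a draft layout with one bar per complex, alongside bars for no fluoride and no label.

One of those bars would be uninterpretable. Aluminum fluoride can suppress FITC emission nonspecifically, overwhelming real shifts of around 8%. Direct reaction with the dye is only suspected, but either way my controls would miss it, since dye and complex never meet in them. I will pursue that state through radioligand binding and give its place in the figure to true E2P.

Each stirred cuvette gets about 7 µg/mL membranes in potassium-free buffer containing 1 mM MgCl₂, at pH 7.0 and 37 °C. Excitation will be 495 nm and emission 515 nm.

My reference receives 5 mM MgCl₂ plus 5 mM phosphate and should brighten. The second sample receives 1 mM BeSO₄ plus 4 mM NaF and should brighten faster. The third receives 5 mM MgCl₂ plus 10 mM NaF and should dim slowly, so I will wait ten minutes.

I will plot 100 × (plateau − baseline)/baseline, adjusted for dilution and drift, with both analogs beside E2P. Testing each full mixture on free dye and denatured labeled membranes will check for remaining interference.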